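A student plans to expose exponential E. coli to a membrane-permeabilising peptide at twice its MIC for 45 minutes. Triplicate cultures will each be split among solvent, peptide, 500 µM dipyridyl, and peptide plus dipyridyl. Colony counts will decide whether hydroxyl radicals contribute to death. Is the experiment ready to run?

The design blocks a process without measuring whether it has been blocked. An inhibitor can behave differently in injured cells, and a control on healthy ones cannot reveal this. The student could therefore find no rescue and rule out radicals that had never been suppressed.

With a membrane-active agent, an otherwise harmless dose of dipyridyl can increase radical signal, DNA damage and death. Laboratories report mixed results across compounds, including protection, so this peptide needs its own check.

Two additions make the plan ready. First, cross peptide and solvent with 0, 250 and 500 µM dipyridyl, measuring both counts and hydroxyphenyl fluorescein fluorescence by flow cytometry, with no-dye controls. Lack of rescue argues against a need for radicals only if the co-treated signal falls to baseline. Second, compare both readouts in air and without oxygen, omitting chelator and using anaerobic starters in purged medium.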